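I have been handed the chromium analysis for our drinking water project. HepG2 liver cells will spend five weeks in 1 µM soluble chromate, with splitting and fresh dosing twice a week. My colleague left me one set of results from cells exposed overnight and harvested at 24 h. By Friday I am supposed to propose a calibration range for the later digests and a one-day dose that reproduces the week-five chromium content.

These readings come from cells that take up chromate, retain it as Cr(III) and share it between daughters. My instinct is to project a climb from day one, but that assumes uptake per cell holds steady through every passage. A549 cells can end up at roughly a third of their first-day level, even while growing poorly. That ratio rests on little evidence and may not apply to HepG2, so I need standards reaching well below my existing reading as well as above it.

Above all, I need the chronic value itself. I will request a two-week pilot and look for a plateau in weekly samples, keeping density, medium volume and time since dosing the same at harvest. I will divide chromium by cell count times mean volume and subtract the untreated level.

My provisional dose will be the test dose multiplied by the chronic-to-acute burden ratio, even if that puts it under 1 µM. I will bracket it at matching density, interpolate, and recheck in sister cultures at week five. Friday's proposal will leave the final dose open.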